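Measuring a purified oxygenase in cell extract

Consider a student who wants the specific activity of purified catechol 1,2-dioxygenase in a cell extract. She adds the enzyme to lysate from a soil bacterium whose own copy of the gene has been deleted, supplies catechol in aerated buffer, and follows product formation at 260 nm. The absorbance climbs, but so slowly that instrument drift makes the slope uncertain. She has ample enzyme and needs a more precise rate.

The natural first move is to add more enzyme, and here it is correct. That move can backfire with multicomponent oxygenases that borrow reductase, ferredoxin and coupling protein from a lysate, because surplus oxygenase probably ties up those partners. Catechol 1,2-dioxygenase is a single-component enzyme. It needs only its bound iron, catechol and oxygen, so its dose need not be scaled to lysate protein.

The student should try two, five and ten times her original amount, holding the volume, lysate and catechol constant. The lysate must be dilute enough to keep its absorbance at 260 nm within the instrument's linear range. A cuvette containing lysate and catechol without added enzyme gives the background.

She then fits each initial slope, subtracts the background slope, and converts the difference to product formed per minute using the absorption coefficient, path length and assay volume. Dividing by the milligrams of enzyme added gives the specific activity. Any dose is suitable if its trace is straight, clearly exceeds drift and lies where rate is proportional to enzyme.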